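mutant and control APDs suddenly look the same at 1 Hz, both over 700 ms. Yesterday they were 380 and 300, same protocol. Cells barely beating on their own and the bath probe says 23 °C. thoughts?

It's almost certainly the temperature. At 23 °C, channel gating and calcium handling slow down, which explains both the doubled APD and the weak spontaneous beating. Cooling also changes the balance of repolarising currents, and at over 700 ms in a 1 s cycle there is very little recovery time, so a real 80 ms difference can easily disappear.

Get the bath back to yesterday's temperature, presumably 35 to 37 °C, and check these in order:

- The heater may be off, unplugged or tripped. Check the output switch and setpoint as well as the power, and reseat the cables. If the controller is calling for full power and the heater stays cold, suspect the element or its lead.
- The flow may have changed. An inline heater does little if perfusion has stopped, and can't keep up if it's too fast. Aim for about 1.5 to 2 mL/min, clear any bubbles, and keep the tubing to the chamber short.
- The control thermistor may be loose or faulty. Reseat it and confirm the temperature beside the cells with a separate thermometer, especially before turning the setpoint up.

Once it's warm, allow 5 to 10 minutes to settle and pace a control for a minute or so before measuring. Beating should pick up and APD should return to around 300 ms, after which you can try a mutant. If you're patching, warm up before sealing, since thermal drift can cost you the cell.

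If APDs stay long at a verified 36 °C, take a fresh coverslip and make fresh bath solution, checking potassium, calcium and pH, and flush the lines if anyone has run a channel blocker. If the heater is dead, borrow one or leave the cells in the incubator until it's fixed, because prewarmed solution cools too quickly to give stable APDs.

Label today's recordings as 23 °C and keep them out of the comparison, rather than trying to correct them with a Q10.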